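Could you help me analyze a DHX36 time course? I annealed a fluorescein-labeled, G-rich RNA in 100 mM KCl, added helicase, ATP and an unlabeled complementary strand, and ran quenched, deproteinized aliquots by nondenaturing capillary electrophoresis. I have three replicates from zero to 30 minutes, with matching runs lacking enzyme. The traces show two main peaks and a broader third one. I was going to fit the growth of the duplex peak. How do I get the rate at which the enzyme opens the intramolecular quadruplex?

Take that rate from the disappearance of the intramolecular quadruplex peak. Your third peak may be an intermolecular quadruplex, which gives the same duplex when opened. It could supply all of your product while the intramolecular form stays folded.

1. Identify the intramolecular (M), duplex (D) and intermolecular (H) peaks, without assuming that they migrate in the same order as on a gel. Inject folded RNA alone, a preformed duplex and RNA annealed in lithium, where H should shrink. A peak present without protein cannot be an enzyme complex.

2. Integrate every RNA peak in every trace, including time zero and controls, with your usual migration-time correction. Calculate T = M + D + H, adding any further RNA species. Then calculate m = M/T, d = D/T and h = H/T.

3. Plot all three fractions against time, with and without DHX36.

4. Calculate intramolecular unfolding as U(t) = 1 − m(t)/m(0), and do the same for h.

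5. Test across replicates whether m falls, and whether it falls further than with the complementary strand alone. This decides your conclusion. If m is flat, report no detectable intramolecular unfolding, however large the duplex peak grows, and confirm enzyme activity on a less stable, two-tetrad quadruplex.

6. Fit each declining fraction to f(t) = c + A·exp(−kt). Report k as that species' apparent rate, together with its starting abundance.

7. Compare the gain in d with the separate losses in m and h, in both size and rate. The totals must balance, so the useful information is which species paid for the gain.

Evidence for such selective unfolding is narrow, and your enzyme may well open this fold. Your own m curve will tell you. Remember that openings which reverse before capture go unseen, and that peak losses show only net change if the folded forms interconvert.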